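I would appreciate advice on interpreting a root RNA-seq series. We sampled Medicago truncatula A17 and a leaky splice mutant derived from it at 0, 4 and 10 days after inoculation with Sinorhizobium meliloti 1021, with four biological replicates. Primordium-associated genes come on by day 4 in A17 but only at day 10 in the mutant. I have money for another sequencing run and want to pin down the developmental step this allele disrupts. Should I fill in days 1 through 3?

Whole-root expression profiles arise from whatever structures a plant and its particular bacterium have built by harvest. Because 1021 is a mediocre partner for A17, it may hold a leaky mutant back while wild type develops on time. Later genes would then look silent simply because the tissue is missing. Denser sampling cannot resolve that.

Spend the money on a second strain. Inoculate both genotypes in parallel with equal densities of 1021 or the highly compatible S. medicae WSM419. Collect RNA around days 4, 10 and 18, keeping uninoculated controls. On sibling plants, tally primordia, white nodules and pink nodules, and inspect day 3 infection threads with marked bacteria.

At each date, test this contrast in log expression: (mutant minus A17 with WSM419) minus (mutant minus A17 with 1021).

Assign defects shared by both inoculations to the allele, and label those that shift as strain-dependent. If early induction recovers, examine nodule sections and acetylene reduction for later faults. Support for this strain effect is limited, so recovery is only a possibility until you test it.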